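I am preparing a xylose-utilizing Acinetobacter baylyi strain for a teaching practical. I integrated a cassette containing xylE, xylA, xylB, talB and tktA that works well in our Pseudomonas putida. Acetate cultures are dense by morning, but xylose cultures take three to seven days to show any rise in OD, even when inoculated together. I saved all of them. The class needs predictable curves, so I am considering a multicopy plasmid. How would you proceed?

Hold off on the plasmid and find out what grew. Erratic delays suggest selection of mutants, and extra copies could aggravate an already overactive component.

Even modest designs can cause trouble. In P. taiwanensis with a XylE-containing xylose module, a single natively controlled araE hinders arabinose growth, whereas araCBAD alone is enough. Enzymes such as XylB can also need adjustment between hosts, plausibly toward lower activity, although that mechanism is unconfirmed.

1. Purify colonies from independent saved cultures. Retest them beside the original clones on xylose and acetate for up to a week, recording lag and the slope of ln(OD) against time separately.
2. Sequence the prompt growers, starting with the cassette.
3. Remove any gene repeatedly hit by stops or frameshifts. For substitutions, test a deletion. If that abolishes xylose growth, keep the altered allele.
4. Reconstruct the change in your unevolved strain, and give it to the class once lag and rate both match the isolates.

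Other labs have had mixed results, so treat that reconstruction as your check that this explanation applies to Acinetobacter.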